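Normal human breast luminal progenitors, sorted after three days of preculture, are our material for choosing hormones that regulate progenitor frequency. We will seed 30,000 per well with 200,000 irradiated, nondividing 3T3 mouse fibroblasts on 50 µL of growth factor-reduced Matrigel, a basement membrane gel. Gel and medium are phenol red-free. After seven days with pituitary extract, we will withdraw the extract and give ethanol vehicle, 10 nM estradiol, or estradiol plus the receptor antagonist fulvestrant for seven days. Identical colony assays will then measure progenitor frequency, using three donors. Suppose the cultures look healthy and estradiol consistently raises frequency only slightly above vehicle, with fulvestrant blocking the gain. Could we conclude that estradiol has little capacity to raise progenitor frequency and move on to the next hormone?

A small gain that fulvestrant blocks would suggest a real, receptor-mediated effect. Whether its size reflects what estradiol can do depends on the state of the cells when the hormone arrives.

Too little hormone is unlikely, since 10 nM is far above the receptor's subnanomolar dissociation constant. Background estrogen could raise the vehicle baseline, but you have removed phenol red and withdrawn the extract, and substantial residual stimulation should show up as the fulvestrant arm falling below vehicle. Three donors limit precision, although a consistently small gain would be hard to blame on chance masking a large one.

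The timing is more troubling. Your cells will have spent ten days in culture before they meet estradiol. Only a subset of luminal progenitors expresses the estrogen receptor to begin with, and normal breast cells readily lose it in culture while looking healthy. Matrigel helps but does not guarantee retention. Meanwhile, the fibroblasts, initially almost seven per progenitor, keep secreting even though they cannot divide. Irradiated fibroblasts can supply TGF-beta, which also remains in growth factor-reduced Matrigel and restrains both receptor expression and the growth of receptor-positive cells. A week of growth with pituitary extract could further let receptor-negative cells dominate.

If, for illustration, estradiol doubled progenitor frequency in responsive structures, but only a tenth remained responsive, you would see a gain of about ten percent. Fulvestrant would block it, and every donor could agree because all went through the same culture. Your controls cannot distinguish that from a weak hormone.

But would fully responsive cells necessarily show a large gain? Only if the vehicle wells leave room for one. Fibroblasts are used as feeders because they support progenitors, and that support continues after the extract is withdrawn. If they already push frequency towards its limit, even a strong hormone would add little. Receptor staining could look normal, and fulvestrant would still block the small gain. Since every arm contains feeders, the design cannot show whether they restrain the response, mask it or do neither. Removing them addresses all three possibilities.

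I would not drop estradiol on that result. Repeat the three treatments with and without fibroblasts in the Matrigel stage, seeding progenitors at the same high density in both and leaving the colony assay unchanged. Measure the input colony frequency so that a rising vehicle baseline is visible, and confirm that viable, receptor-positive cells remain when treatment starts. I am confident that the present design cannot establish little capacity, but results on feeder masking differ between labs, so it may not occur in every culture system and needs checking in yours.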